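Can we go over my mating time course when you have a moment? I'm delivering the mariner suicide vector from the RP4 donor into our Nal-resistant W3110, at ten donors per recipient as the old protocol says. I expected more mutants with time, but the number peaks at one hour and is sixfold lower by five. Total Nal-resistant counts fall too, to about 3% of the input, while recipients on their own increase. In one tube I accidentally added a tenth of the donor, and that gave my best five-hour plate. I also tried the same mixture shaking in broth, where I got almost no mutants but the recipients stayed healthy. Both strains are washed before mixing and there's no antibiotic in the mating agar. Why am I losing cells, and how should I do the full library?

Your donors are most likely killing the recipients through excessive mating, called lethal zygosis. Standard suicide vectors lack RP4's entry-exclusion gene, trbK, so recipients suffer repeated contacts that can damage the cell envelope. RP4 mates efficiently on surfaces and poorly in liquid, which explains why broth gave neither mutants nor killing, and your accidental 1:1 mixture fits too.

For the library, I'd use 1:1 for one hour at 37 °C. First run a pilot with donor to recipient ratios of 3:1, 1:1 and 1:3 for 30, 60 and 120 minutes, counting both mutants and total recipients. Pick the shortest time with good yield and survival, which also limits sibling mutants.

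Scale up with more filters at the same cell density, rather than thicker spots. Resuspend, chill and plate promptly on nalidixic acid plus the transposon antibiotic, since killing can continue while cells sit together on agar. Freeze a portion in 15% glycerol in case you need more colonies.

If yield still falls short, protect recipients by adding trbK, with a promoter and ribosome-binding site, inside the transposon. It stays in your mutants and may affect fitness or later RP4 matings. The backbone avoids that, but protection from there is unproven, so compare survival with both.

The less likely cause is phage, because lambda pir donors are lysogens and S17-1 and SM10 also carry Mu. Healthy recipients in broth argue against this, but you can check by spotting filtered donor supernatant on a W3110 lawn. If you see plaques, or losses persist at low ratios, switch to MFDpir, which is Mu-free and needs 0.3 mM DAP in its growth and mating media.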